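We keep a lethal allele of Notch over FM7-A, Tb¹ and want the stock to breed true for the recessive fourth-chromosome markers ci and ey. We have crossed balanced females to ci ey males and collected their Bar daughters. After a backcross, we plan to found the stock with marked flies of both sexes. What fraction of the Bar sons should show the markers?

Progeny counts arise from segregation followed by survival, and FM7-A segregates as two pieces because it is an X;4 translocation. Ts(1) carries Bar and Tubby. Ts(4) is an unmarked fourth chromosome joined to the rDNA and the essential X tip.

A mother carrying both pieces is Ts(1)/X; Ts(4)/ci ey. With a ci ey father, she produces two kinds of balancer son:

- Ts(1)/Y; Ts(4)/ci ey sons live, but Ts(4) masks the markers.
- Ts(1)/Y; ci ey/ci ey sons have no X tip and die.

Mothers lacking Ts(4) give no surviving balancer sons. The answer is therefore essentially zero, although Mendelian reasoning predicts half. Marked Bar daughters do appear, because their normal X supplies a tip.

Since the Notch males also die, the proposed stock would have no fathers. First rebalance the allele over another X balancer, such as a fluorescent FM7c. Then make ci ey homozygous, which also eliminates Ts(4). Check the replacement with the same cross and backcross, in which about half the balancer sons should now show the markers.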